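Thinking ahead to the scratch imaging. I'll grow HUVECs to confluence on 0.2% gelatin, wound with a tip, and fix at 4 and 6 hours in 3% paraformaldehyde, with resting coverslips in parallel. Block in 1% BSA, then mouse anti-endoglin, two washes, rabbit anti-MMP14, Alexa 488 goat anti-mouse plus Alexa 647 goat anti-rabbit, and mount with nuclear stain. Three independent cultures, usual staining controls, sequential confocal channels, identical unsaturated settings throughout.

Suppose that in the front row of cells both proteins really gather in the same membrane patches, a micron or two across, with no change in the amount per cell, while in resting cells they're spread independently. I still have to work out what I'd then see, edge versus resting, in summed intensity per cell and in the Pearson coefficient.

I should see about the same summed intensity per cell in each channel, but a clearly higher Pearson coefficient at the edge than in resting cells.

Gathering a fixed amount of protein makes the patches brighter and the remaining membrane dimmer, leaving the background-subtracted total unchanged when I sum through the whole cell. Pearson measures whether the two channels rise and fall together across pixels. Patches a micron or two wide are well above the roughly 0.25 µm lateral resolution, so shared patches will raise it. Independent distributions should give a low value within a cell mask, perhaps slightly positive from shared cell shape.

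Could edge cells trap both secondaries and mimic this? They are fixed before meeting antibody, so active uptake is excluded, and blocking and washing limit sticking. Trapping would have to rival the specific signal, which would be obvious along the wound in my no-primary controls. It gives me no reason to change the prediction. Sequential acquisition of these well-separated dyes also makes bleed-through negligible.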